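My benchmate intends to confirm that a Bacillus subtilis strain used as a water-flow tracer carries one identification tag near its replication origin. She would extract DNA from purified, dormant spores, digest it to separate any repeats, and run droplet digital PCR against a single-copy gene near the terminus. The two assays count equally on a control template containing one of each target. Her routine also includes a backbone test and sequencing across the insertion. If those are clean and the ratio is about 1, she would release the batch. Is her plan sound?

Yes, her plan is sound. A faraway reference deserves attention when DNA comes from growing bacteria. In Treponema pallidum SS14, for instance, droplet PCR overstates a single copy near the origin by about one-third to two-thirds relative to the distant gene tp0574. Ongoing replication is the probable source, with undercounting of the reference as the other candidate.

Neither applies to her samples. Dormant Bacillus subtilis spores contain a completed chromosome and are not replicating it, so the origin and terminus are present in equal numbers. Her control template already shows that the two assays count alike. A reference beside the tag would add work without changing the answer.

She should calculate λ = −ln(negative droplets/total droplets) for each assay and divide λ_tag by λ_reference at equal DNA input. A value near 1 means one tag, while a repeatable value near 2 should be treated as a real extra copy. She should run the assay as proposed and, given a ratio near 1 and clean routine results, release the batch.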